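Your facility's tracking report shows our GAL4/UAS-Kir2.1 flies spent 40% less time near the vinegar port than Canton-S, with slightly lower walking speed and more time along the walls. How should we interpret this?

I wouldn't read it as reduced vinegar attraction yet. Canton-S differs from your flies in genetic background as well as silencing, and background alone can change speed, wall following and odor responses. That is my first suspect, along with leaky Kir2.1 expression. Next is an effect of silencing on locomotion or exploration, which could keep flies away from the port. A specific olfactory deficit is possible, but needs those two excluded.

Start with the existing tracks. If there is a period before odor onset, check whether the speed and wall differences were already present, and express port time relative to each fly's baseline. Also compare approaches per distance walked and time spent per visit. Normal values would suggest that the flies respond to vinegar but move differently.

The deciding experiment is to run GAL4/+ and UAS-Kir2.1/+ in a matched background beside the experimental flies, with both vinegar and humidified air. Match age, sex and starvation, typically 24 hours with water, since hunger strongly affects vinegar attraction.

If either parental control resembles your flies, backcross or change the insertion. If only the silenced flies differ, and they do so in plain air too, try adult-only silencing with GAL80ts or an overnight trap assay, which depends less on speed. A smaller response to vinegar over air than in both controls would support a role in attraction.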